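One lysine helps a kinase hold ATP, and changing it to alanine usually gives a dead enzyme. Yet an unusual kinase of the DYRK family can keep about half its activity after this change, possibly because its core is rigid. Used as a negative control, that mutant makes the kinase seem less important than it is.

Bacterial T7 promoters likewise go on working under saturating repressor, and stronger promoters leak more. Models that give them all the same low background overestimate repression. In both cases, disabling one requirement leaves enough function to matter.

Our users meet a related choice.

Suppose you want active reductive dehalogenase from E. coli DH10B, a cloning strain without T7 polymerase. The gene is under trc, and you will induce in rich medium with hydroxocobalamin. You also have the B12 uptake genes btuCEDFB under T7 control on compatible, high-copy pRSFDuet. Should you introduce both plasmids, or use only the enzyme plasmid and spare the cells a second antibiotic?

Omitting the helper treats a gene without its usual activator as a gene that is absent. But a trickle of expression, multiplied over many copies, can be useful. The missing polymerase corresponds to the missing lysine, and copy number could magnify the remainder much as promoter strength does. Any transcription here must come from the host's polymerase, however, so the repressor case cannot predict its size. You risk giving up cobalamin that your enzyme needs.

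We suggest both plasmids. In DH5α, which also lacks T7 polymerase, this helper can roughly double cobalt loading and activity, possibly through background transcription. For DH10B that is only a suspicion, so compare helper with empty vector, measuring product per amount of cells. Include DH5α, our recommended starting host, where a trc construct can substantially outperform BL21(DE3). Give each culture 1 µM hydroxocobalamin at OD600 0.4–0.6, and induce anoxically overnight at 15 °C with iron, cysteine and 1 mM IPTG.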